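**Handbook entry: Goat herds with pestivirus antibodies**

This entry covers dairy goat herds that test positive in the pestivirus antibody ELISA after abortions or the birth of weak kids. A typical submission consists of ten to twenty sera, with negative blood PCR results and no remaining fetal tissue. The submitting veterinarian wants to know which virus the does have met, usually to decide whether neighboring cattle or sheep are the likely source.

1. **Order neutralization against both genotype 1 and genotype 2 classical swine fever virus (CSFV) immediately.** Ask an authorized laboratory for Alfort/187, Diepholz and Catalonia01. Antibodies to CSFV-related ovine pestivirus can largely miss Alfort/187, the genotype 1 strain, and so be mistyped as border disease virus (BDV).
2. **Complete the panel.** Include bovine viral diarrhea virus (BVDV) 1 and 2, two BDV strains (one local) and, if obtainable, the ovine virus, so that each candidate is represented.
3. **Titrate in parallel to endpoint.** Capped titers conceal differences.
4. **Divide the leading species' highest titer by the runner-up's highest.** Require at least four, consistently across does. Averaging genotypes would dilute the signal.
5. **Refer a fourfold genotype 2 lead over BDV and BVDV to the veterinary authority.** It suggests a CSFV-related virus but cannot prove or exclude CSFV. Report probable BDV only if it also outranks genotype 2.
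6. **Sequence any viral RNA from later abortions.** The pattern rests on limited sheep evidence, with unknown specificity, and needs confirming in goats.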